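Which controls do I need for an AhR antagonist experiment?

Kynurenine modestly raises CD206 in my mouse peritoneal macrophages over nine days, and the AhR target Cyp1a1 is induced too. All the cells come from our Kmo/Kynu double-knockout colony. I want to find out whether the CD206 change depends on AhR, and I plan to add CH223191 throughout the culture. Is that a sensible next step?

Yes. A slow kynurenine response can mislead when macrophages convert it into quinolinate, which probably raises CD206 through NMDA receptors, Foxo1 and PPARγ. Ordinarily you would interrupt that conversion and add back quinolinate first. Your cells already lack both kynurenine 3-monooxygenase and kynureninase, so that route cannot explain their response.

Go ahead with vehicle and kynurenine, each with and without CH223191. Match the solvent, monitor viability and use Cyp1a1 to confirm receptor inhibition. If the CD206 increase disappears, support the assignment with Ahr knockdown.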